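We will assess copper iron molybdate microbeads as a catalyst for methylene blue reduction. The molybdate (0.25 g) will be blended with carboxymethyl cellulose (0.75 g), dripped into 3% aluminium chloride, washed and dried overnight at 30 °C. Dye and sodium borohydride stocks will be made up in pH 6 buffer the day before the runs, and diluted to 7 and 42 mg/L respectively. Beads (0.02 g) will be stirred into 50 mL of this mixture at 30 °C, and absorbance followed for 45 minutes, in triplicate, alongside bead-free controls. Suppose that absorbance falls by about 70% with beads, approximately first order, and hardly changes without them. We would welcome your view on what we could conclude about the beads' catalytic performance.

The borohydride stock is made a day early in pH 6 buffer, where it hydrolyses within seconds to minutes. Essentially no reductant will remain for the runs, so the bead-free control would be stable regardless. Adsorption is then the likely explanation: carboxymethyl cellulose is anionic, the dye is cationic, and 70% removal requires only about 12 mg per gram of beads. Uptake can also look first order.

The result would therefore say nothing about catalysis. Dissolve the borohydride immediately before use, keep the mixture mildly alkaline, and add borohydride-free and molybdate-free bead controls. Adsorbed dye should leave the beads blue, whereas reduced dye should regain its colour in air once the borohydride is spent.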